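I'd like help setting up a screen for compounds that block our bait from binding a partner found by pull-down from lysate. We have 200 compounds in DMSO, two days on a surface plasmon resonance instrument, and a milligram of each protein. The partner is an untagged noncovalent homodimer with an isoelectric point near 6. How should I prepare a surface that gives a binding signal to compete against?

Start with the fact that your partner comes packed against a copy of itself. Wherever subunits touch, they take part of their surface out of circulation, and anything that recognises that part finds little to bind.

In electron microscopy, certain antibody fragments appear on lone subunits of the HIV envelope protein while closed three-subunit assemblies remain bare. The adjoining subunits probably block the site.

Your bait may similarly have collected lone subunits from lysate, which will be scarce in purified material. A homodimeric hit can give nothing in either orientation and still bind as a monomer, apparently through the buried interface. That rests on one protein pair, so test it for yours before abandoning the screen for lack of signal.

Use light amine coupling at low density, aiming for one tether per dimer, and write down the immobilized response. Try 0.05–25 µM bait, avoiding acidic regeneration, and try the reverse arrangement. If either works, use it. Otherwise, give the partner surface 30–60 seconds of 10 mM glycine, working down from pH 3 toward pH 2 until the immobilized response, read in running buffer, levels off at half. Then repeat the bait injections. Bring in the compounds once binding rises with concentration, an unrelated analyte stays flat, and the bait ignores an unrelated acid-treated protein.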